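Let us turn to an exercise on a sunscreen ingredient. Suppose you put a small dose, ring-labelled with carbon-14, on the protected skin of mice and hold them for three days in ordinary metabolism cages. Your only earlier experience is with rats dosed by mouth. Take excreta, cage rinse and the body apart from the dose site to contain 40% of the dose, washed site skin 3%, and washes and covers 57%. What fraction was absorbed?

Before adding anything up, ask whether absorbed label could have left uncounted. That happens when animals metabolize the labelled carbon to CO₂ and nobody traps their breath. Mice may do so when rats hardly do, even with a nonvolatile, ring-labelled compound, and oral results set no limit on the loss after skin dosing. The sum is then only a lower bound.

But carbon that escapes into the room leaves a hole in the balance. Look at ours: forty plus three plus fifty-seven makes one hundred. Recovery is essentially complete, and any loss small enough to hide in measurement error is minor beside forty percent. You could not say that if recovery had barely reached ninety.

So we use the ordinary calculation. Add urine, cage rinse, feces, gut contents, tissues and remaining carcass, and divide by the applied dose. Report 40% absorbed, with another 3% in washed skin as potentially absorbable, and state the recovery alongside. There is no reason to repeat this experiment with air traps.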